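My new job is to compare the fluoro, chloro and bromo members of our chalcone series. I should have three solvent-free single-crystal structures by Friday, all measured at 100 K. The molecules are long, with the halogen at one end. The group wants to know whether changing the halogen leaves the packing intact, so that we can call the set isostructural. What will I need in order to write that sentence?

That word commits me to the entire packing, so I need to see what each match actually contains. With molecules this long, Mercury could give me 15 out of 15 from a single double layer and miss different stacking. XPac alone won't settle it either, since every second molecule can form a matching 3-D array while the rest differ.

I'll start with default XPac on the shared core atoms and look for skipped molecules. Then I'll run Crystal Packing Similarity in Mercury with molecular differences allowed, 20 molecules, and tolerances of 20% and 20°. The important part is rotating the overlay to see whether it reaches past the double layer. If it doesn't, I'll go to 30 and look again. The two programs broadly agree for chalcones like mine, but I can't assume that these sizes are always enough.

For borderline pairs, I'll view the misfits, reconsider the cutoffs and check for doubled axes in a common cell setting.

If XPac uses every molecule and a complete overlay holds past the double layer, I'll write "isostructural", with atoms, tolerances, count and RMSD. Where packing clearly differs, I'll name only the shared part.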